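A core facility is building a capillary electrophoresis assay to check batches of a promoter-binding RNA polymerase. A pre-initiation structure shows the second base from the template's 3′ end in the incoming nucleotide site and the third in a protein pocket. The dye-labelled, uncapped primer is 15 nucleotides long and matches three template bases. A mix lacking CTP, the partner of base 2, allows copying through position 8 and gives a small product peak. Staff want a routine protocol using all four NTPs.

Remove the primer's last base so that it ends opposite template base 2, and validate it in the complete mix.

**1. Why choose the less stable overlap?**

The protein controls access to the template. Base 2 occupies the +1, or incoming nucleotide, site, while base 3 is unavailable. A primer reaching for base 3 sits poorly. It may extend weakly without CTP and then fail when CTP is supplied, probably because CTP wins the +1 site. Good enzyme batches would then be rejected, whichever instrument reads the products. Without a structure, you would compare two and three matches with the rest of the primer held constant.

**2. Which reactions should staff run?**

Test both primers in three stages: a partial mix that permits extension but lacks CTP, that mix plus CTP, and all four NTPs. The key observation is whether the peak moves to a greater length or disappears. Disappearance calls for the shorter overlap. The effect rests on qualitative evidence from one enzyme, so this comparison matters.

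Add a no-primer reaction and one primed by a dinucleotide complementary to bases 1 and 2. Use a labelled NTP in these controls, since they lack the primer's dye. CTP can bind without starting detectable RNA, so an empty unprimed trace does not exclude competition. Dinucleotide extension shows that the enzyme is active.

**3. How should they assign the peaks?**

Withhold a nucleotide and calculate primer length plus last position copied, minus overlap. The shortened primer should stall at 14 + 8 − 2 = 20 nucleotides. Size it against RNA standards carrying the same dye. Misincorporation may add peaks about two nucleotides longer. With all four NTPs, a template joining both promoter ends may give two long products roughly ten nucleotides apart, possibly from stopping at or reading through the bound 5′ hook.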